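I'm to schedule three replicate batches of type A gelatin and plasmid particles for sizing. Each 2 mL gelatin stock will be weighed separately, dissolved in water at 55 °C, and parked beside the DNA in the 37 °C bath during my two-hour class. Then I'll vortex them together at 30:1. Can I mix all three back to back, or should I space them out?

Same-day batches might seem to be mere repeat readings, but separately weighed stocks make them separate preparations.

What catches my eye is an ingredient heated ahead of an assembly step. Leftover heat can change how a polymer packs, so a series begun too soon could drift as the stocks cool. Gelatin that meets plasmid at 55 °C can give particles over twice as large and much less uniform, and I'd mistake that for poor reproducibility.

But that problem arises only if the gelatin is still hot when the DNA arrives. After two hours in the bath, 2 mL will long since have reached 37 °C, the recommended mixing temperature. Spacing gains nothing. I'll mix them consecutively, adding DNA to an equal volume of gelatin and vortexing each at full speed for one minute.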